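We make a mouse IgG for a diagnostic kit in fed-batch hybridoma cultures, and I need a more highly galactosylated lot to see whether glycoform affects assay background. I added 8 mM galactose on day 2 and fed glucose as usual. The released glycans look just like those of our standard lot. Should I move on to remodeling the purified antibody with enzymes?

The natural next try is a bigger spike, but galactose can appear ineffective while the full glucose feed continues. Before buying enzymes, supply 0, 10, 21, 42 or 83% of each feed's sugar mass as galactose, with glucose making up the rest. Follow viability, back off if glucose is exhausted, and keep the smallest share giving suitable glycans and yield. This approach comes from CHO cells, where reports conflict and dose or timing might explain the gain as well as ratio. Check it in your hybridoma against equal, equally timed additions over normal glucose.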